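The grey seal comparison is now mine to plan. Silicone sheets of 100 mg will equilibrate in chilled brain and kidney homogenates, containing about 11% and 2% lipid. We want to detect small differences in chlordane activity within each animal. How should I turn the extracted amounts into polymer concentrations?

Simple division would assume a single reservoir, and hidden reservoirs inflate such estimates. In maize, labelled malate overstates the photosynthetic pool, probably because slower pools pick up label too.

My extra reservoir is lipid inside the silicone. Its chlordane would raise both results, unequally enough to suggest a difference between organs.

Scaling by tissue fat could correct them backwards. On slender evidence, sheets gain around 0.3% in brain and twice that in kidney, and I should expect organ differences at least that large. I'll therefore weigh each sheet clean, then wiped, rinsed and dried after exposure, on a microbalance, since the gain may be just 0.3 mg. I'll divide its blank-corrected amount by initial mass times (1 + Kf), using chlordane's lipid/silicone partition coefficient K and its individual fractional gain f.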